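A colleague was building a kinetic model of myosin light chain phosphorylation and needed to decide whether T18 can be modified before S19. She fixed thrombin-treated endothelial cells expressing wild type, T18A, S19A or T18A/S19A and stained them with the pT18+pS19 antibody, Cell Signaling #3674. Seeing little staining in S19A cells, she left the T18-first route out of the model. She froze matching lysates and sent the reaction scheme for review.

The images do not justify removing that route. S19A can be phosphorylated at T18 while barely staining with this antibody. On immunoblots, however, the same reagent detects it. Her frozen samples should give bands for S19A as well as wild type, with T18A and T18A/S19A blank. Both microscopy and native lysates can suggest a strict need for two phosphates, so neither settles what the antibody sees in a blotted mutant.

She should run all four lysates, with unstimulated and vector controls, on Phos-tag gels and probe replicates for total light chain, pS19 and pT18+pS19. An S19A band at the one-phosphate position that reacts with #3674 but not anti-pS19, and is missing from the double mutant, would show T18 phosphorylation without prior S19 phosphorylation. The model should then allow that route, although the mutant does not establish its rate in wild type.

For fitting, she should divide each form's density on the total light chain blot by the sum across forms. This behavior is documented only narrowly, in pig aortic endothelium, so her own blots must decide.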